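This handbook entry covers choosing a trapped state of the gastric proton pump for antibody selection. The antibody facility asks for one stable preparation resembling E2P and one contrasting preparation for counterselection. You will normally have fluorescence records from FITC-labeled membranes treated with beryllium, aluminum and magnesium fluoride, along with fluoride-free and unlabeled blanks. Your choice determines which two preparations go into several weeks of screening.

1. Exclude the aluminum fluoride trace from the decision. Its deep drop looks like the ideal contrast, but apparently nonspecific FITC quenching can overwhelm the conformational signal. Clean blanks cannot clear it, because neither puts dye and complex together.
2. Record true E2P in potassium-free buffer with 5 mM MgCl₂ and 5 mM phosphate, so that resemblance has a measured standard.
3. Express each record as 100 × (plateau − baseline)/baseline. Correct for drift and dilution, because real changes are below a tenth.
4. Choose beryllium fluoride (1 mM BeSO₄, 4 mM NaF) as the target if its rise matches the reference. This supports a similar dye environment but says nothing about the luminal gate.
5. Choose magnesium fluoride (5 mM MgCl₂, 10 mM NaF) for counterselection if it gives the expected modest fall. Allow ten minutes, because it develops slowly.
6. Require structural or radiolabeled antagonist evidence before treating the aluminum state as distinct. The quenching chemistry is unsettled, but you can test for interference using free dye and denatured labeled membranes at constant pH.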